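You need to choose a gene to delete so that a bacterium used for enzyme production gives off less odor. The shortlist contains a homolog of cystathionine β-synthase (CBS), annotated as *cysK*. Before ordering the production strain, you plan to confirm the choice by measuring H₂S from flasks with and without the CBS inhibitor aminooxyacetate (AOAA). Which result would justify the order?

**Background.** The H₂S leaving a flask is what the cells produce, less what they consume or otherwise lose. CysK resembles CBS but normally consumes sulfide to make cysteine. AOAA acts on many pyridoxal phosphate enzymes, so no response to it can justify this order alone.

**Risk.** The deletion could worsen the odor. In *Shewanella oneidensis* MR-1 growing aerobically in LB at 30°C, both 50 μM AOAA and loss of *cysK* raise H₂S. Whether your organism behaves this way needs checking in your own medium.

**Check.** Grow treated and untreated flasks together, beginning with 50 μM AOAA. Measure H₂S by methylene blue below saturation, and divide by cell density. Allow for movement either way, and do not discard a repeatable increase as a bad batch of inhibitor.

**Action.** Follow an increase by comparing a trial *cysK* deletion, its complement and the parent. If deletion raises H₂S and complementation reverses it, the gene is holding release down. In that case, keep *cysK* in the production strain and take it off the shortlist.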